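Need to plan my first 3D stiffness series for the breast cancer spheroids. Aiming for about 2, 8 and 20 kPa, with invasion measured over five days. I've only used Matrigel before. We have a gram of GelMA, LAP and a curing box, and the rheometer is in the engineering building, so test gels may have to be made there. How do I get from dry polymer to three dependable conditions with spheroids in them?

I'd screen 5, 10 and 15% GelMA with 0.1% LAP, then adjust concentrations to your targets. Decide whether those mean Young's modulus, roughly three times G′.

- Dissolve 0.5 mL of each in PBS at 50°C, shielded from light, and filter warm.
- Cure 1 mm discs, starting at 405 nm, 10 mW/cm² for 60 seconds. Cooling before curing can make GelMA gels stiffer, so cast from 37°C with the same delay before exposure in either building.
- Measure triplicates at 37°C after overnight swelling. Carry them over in PBS or take your curing box, since another lamp changes stiffness.
- Grow 1,000-cell spheroids for three days in low-attachment round-bottom wells, mix into 37°C precursor and cure identically. A precured base keeps them off the plastic.

Image daily alongside Matrigel controls. Concentration also changes pore size and ligand density, so varying exposure at fixed concentration is a useful cross-check.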